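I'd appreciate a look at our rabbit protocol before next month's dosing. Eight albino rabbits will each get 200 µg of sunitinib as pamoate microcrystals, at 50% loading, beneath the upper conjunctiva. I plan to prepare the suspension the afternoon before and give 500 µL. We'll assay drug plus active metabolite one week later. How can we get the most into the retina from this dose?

The change that matters most is to give the entire dose in 5 µL. Half a milliliter covers more sclera, but in rabbits it leaves only about a fifth as much drug plus metabolite in the retina at one week. The missing drug may escape along the needle track or be carried off by conjunctival blood and lymph vessels. The cause is unresolved, and the smaller injection helps regardless.

Suspend your crystals at 80 mg/mL solids in saline with 0.04% polysorbate 80 and 0.5% methylcellulose. Each 5 µL will then carry 200 µg of sunitinib. Do this just before injecting, because polysorbate can dissolve crystals or make their sizes uneven within a day.

Use a microliter syringe with a 27-gauge needle and check that it dispenses consistently. If it clogs, add only enough vehicle to restore reliable delivery. Posterior placement works for the retina, although it hasn't been shown to outperform other sites.

Amend the protocol to a freshly mixed 5 µL injection, and keep your day-7 collection.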